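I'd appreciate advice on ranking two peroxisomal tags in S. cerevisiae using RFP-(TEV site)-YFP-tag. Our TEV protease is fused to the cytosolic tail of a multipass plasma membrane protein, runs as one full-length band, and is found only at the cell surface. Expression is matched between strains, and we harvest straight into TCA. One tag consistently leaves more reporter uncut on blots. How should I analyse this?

Go ahead with densitometry, and read more intact reporter as faster import. That reading can fail when soluble protease is free to ride into peroxisomes on its substrate and cut there, in which case you would need to image where the RFP lands. Your protease is anchored in the plasma membrane, so imported reporter is beyond its reach. Measure the cut fraction c on unsaturated blots from replicate cultures, and calculate k_import/k_cut = (1 − c)/c for each tag. The ratio of these two values estimates their relative import speed.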